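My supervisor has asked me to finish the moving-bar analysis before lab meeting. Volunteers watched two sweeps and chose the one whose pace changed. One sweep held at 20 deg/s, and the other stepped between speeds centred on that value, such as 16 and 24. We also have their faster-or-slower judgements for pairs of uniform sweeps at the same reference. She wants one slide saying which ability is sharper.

Ordinarily I would divide the step by its initial speed, making 16 to 24 a 50% change. But volunteers could simply compare the closing speeds, 24 against 20, which differ by 20%. Using the complete step makes equally sharp observers seem about 1.4 to 2 times worse, even before that low denominator adds more.

My slide will use (closing speed − 20)/20 alongside (uniform test speed − 20)/20, with thresholds taken at matched accuracy. If a gap appears only with complete steps, I cannot call it poorer sensitivity.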